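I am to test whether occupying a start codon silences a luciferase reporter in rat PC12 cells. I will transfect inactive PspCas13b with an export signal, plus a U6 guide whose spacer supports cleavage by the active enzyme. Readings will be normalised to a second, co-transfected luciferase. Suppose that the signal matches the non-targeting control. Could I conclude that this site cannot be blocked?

Uneven transfection is the obvious objection, but the second luciferase corrects for that.

The weaker link is that I would be judging a complex without knowing that all of it reaches the scene. Cargo held up in transit looks just like cargo that does nothing. Plant biologists meet a related trap when darkness strands a membrane protein in the chloroplast's fluid and they take that for its home.

In my case the guide must get to the ribosomes. In human cells, U6 guides are largely confined to the nucleus, and blocking can fail even with a spacer that cuts. I suspect the same in rat cells, so a flat result would not condemn the site.

Before concluding anything, I will retest the spacer as a capped, exportable U1 transcript. That means the human U1 promoter, adenosine first, spacer and repeat, then the native downstream stretch and 3′ box, with no Sm site or stem-loop 4. RNA FISH with Cas13 co-expressed should show whether the guide reaches the cytoplasm.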